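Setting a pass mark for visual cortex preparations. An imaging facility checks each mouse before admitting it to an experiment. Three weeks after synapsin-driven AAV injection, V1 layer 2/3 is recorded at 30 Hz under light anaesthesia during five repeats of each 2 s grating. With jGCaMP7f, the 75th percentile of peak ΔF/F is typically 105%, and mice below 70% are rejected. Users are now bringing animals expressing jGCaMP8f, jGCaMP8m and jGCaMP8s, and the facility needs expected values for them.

Each indicator needs its own benchmark. Multiply the old value by the grating-response ratio for these conditions: about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. The expected scores are roughly 42%, 90% and 200%. The old pass mark would reject typical healthy jGCaMP8f mice while admitting jGCaMP8s mice with half their normal response.

Single-spike specifications conceal this, because all three sensors exceed jGCaMP7f on that measure. At 30 Hz, short-lived peaks fall between frames. Rapid decay and a more linear response probably also limit accumulation during sustained firing, so faster scanning may not restore the amplitude.

Before using the ratios, match the analysis. Subtract 0.7 times the neuropil signal, compute (F − F0)/F0 against the 0.7 s prestimulus mean, and take peaks at each cell's preferred grating. Select responsive cells by one-way ANOVA at P < 0.01 for an increase, without an amplitude floor.

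The converted values are approximate centres based on limited evidence. Set pass marks from healthy animals expressing each sensor, and remeasure whenever the stimulus or frame rate changes.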